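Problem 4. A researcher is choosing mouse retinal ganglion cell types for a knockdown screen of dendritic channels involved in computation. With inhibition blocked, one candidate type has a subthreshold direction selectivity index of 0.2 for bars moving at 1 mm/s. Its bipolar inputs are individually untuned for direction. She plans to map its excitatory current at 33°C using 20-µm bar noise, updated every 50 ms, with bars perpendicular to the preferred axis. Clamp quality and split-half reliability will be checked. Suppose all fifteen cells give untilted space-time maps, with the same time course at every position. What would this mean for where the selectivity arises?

Start with what a tilt would represent. Untuned bipolar cells can produce a tuned sum if slow inputs lie on one side and fast inputs on the other, so that motion in one direction makes their responses coincide. That arrangement appears as a change in time course across position.

Next ask whether the measurement could miss it. At 1 mm/s, a bar crosses 20 µm in 20 ms, which is shorter than one noise frame. However, the current is sampled much faster than the stimulus updates, and the frame blurs every position equally, so latency differences of tens of milliseconds across the field should remain detectable. Poor clamp or noisy maps could also conceal them, but both are being checked, and fifteen cells agree. The absence of an appreciable timing gradient under this stimulus is therefore credible.

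It is tempting to conclude that excitation must be untuned and that dendritic channels create the selectivity. Yet identical time courses leave the strength of the inputs free to vary asymmetrically. Take two neighbouring inputs with weights 2 and 1, each giving a response of 2 and then 1 in successive time steps. Stimulating the stronger first gives a summed current of 4, 4, 1, whereas the reverse order gives 2, 5, 2. Total charge is equal, but the peaks differ, giving an index of 0.11 from a perfectly untilted map. For a peak-based index, that is a sizeable share of 0.2. In addition, noise mapping captures only the linear response, and a coherent bar may engage nonlinear interactions among inputs that the map misses.

The result thus argues fairly strongly against spatially ordered input kinetics, but leaves open whether selectivity arises in the summed excitation or in the dendrites. Before choosing this type for the screen, she should record excitatory currents to the same moving bars in both directions, with inhibition blocked. Matching waveforms despite tuned voltage responses would then make a postsynaptic origin likely.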